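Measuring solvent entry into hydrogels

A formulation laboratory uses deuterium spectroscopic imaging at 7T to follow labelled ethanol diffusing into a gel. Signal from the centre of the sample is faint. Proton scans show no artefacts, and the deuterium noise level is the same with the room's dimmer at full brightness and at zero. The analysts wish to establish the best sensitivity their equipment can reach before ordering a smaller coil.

The telling detail is the dimmer, which at zero may still leave the lamp drivers powered. Equal noise at both settings is consistent either with quiet lighting or with lighting that interferes constantly. Proton scans, made at another frequency, cannot distinguish the two. Cutting power at the circuit breaker can.

Building staff should locate the lighting breaker, possibly in the technical room, authorise switching, and verify that oxygen monitoring, ventilation, intercom and emergency lights remain available. With a gel loaded and the RF door shut, the analyst collects noise without pulses at full brightness, at zero and with the breaker off. Gain and bandwidth stay fixed, and several rounds expose drift. Spectra, standard deviations and channel covariance are then compared.

The fraction of SNR retained at either dimmer setting is SD(breaker off) / SD(setting). Unless zero proves as quiet as isolation, samples, standards and prescans should all be acquired with the breaker off. Evidence for the benefit is limited to one facility, so where repeated measurements show no difference, the dimmer suffices.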